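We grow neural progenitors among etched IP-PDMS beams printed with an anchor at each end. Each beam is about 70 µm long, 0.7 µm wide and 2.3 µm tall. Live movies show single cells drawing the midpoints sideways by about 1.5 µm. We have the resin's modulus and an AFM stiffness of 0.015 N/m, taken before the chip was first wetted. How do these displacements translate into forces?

A beam moves until its restoring force balances the cell's pull, so F = kδ, where δ is live midspan deflection. That balance occurs in medium, so k must be the wet stiffness. Immersion alone can soften such beams about sixfold, while warming and two days in medium add little.

To find k, push a submerged beam sideways at midspan with a calibrated tipless cantilever of similar stiffness k_c and tilt θ. The two springs share the travel:

z = F cos²θ/k_c + F/k.

On rigid substrate, the second term vanishes. The rigid force-curve slope divided by the beam slope is therefore S = 1 + k_c/(k cos²θ), giving

k = k_c/[(S − 1)cos²θ].

Check linearity out to 1.5 µm. Until then, dividing the dry value by six gives a provisional 4 nN instead of roughly 23 nN. That factor rests on one design.

The modulus offers no shortcut. Wet beams can be three to eight times stiffer than models without prestress predict, possibly through shrinkage tension, so those models should neither replace nor rescale k.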